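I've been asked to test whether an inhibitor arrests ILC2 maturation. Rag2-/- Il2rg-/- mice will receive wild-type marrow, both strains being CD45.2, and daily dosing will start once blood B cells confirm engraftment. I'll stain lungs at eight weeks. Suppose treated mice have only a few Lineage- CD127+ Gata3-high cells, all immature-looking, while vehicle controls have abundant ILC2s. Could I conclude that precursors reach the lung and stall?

Failed transplantation is the obvious objection, but the B cells will have answered that before dosing begins. What bothers me is that I'd be interpreting a remnant, with no tag to say where it came from. Suppressing a large signal exposes whatever lay beneath it, and that baseline can look like something the treatment produced.

My stalled precursors could therefore be the recipients' own cells, outnumbered in the vehicle group. I'd report a late arrest when the drug might prevent donor cells from appearing at all.

Rag2-/- Il2rg-/- lungs can contain a few Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. Gata3 therefore can't establish donor origin. Some labs don't detect these cells, so I need to look in our mice.

I'll add untransplanted hosts with the same conditioning and dosing, and compare absolute counts. Only ST2+ CD25+ cells clearly above their level will count as donor ILC2s. That still won't identify the immature cells, since arrested donor cells could look identical. Before writing "stalled", I'll repeat the transfer with CD45.1 marrow and see whether they carry the donor allele.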